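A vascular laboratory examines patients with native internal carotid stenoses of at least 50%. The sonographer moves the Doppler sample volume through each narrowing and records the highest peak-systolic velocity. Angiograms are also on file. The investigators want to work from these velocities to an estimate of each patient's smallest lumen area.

Velocity equals flow divided by area, so faster suggests tighter. Viscous resistance should slow flow through longer lesions, yet from about 7 mm they show higher velocities at equal area, exaggerating their tightness. The length term is therefore empirical: PSV = 0.31 × L/A + 2.02, with peak-systolic velocity PSV in m/s, total length L in mm, and area A in mm². Measure L and rearrange to A = 0.31 × L/(PSV − 2.02), a rough estimate requiring PSV comfortably above 2.02. Laboratories report mixed results, so check against reference imaging.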